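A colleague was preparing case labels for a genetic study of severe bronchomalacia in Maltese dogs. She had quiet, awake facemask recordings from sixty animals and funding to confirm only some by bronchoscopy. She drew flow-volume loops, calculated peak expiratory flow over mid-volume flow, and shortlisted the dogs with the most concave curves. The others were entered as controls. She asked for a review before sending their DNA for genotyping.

These labels could put severely affected dogs among the controls and dilute any genetic association. Such dogs can blow out most of a breath promptly, keeping mid-volume flow high, and then exhale slowly for a long time. That phase carries so little air that the loop conceals it.

She should rescore five to ten steady breaths per dog on time axes, checking the zero and ending expiration at the next sustained inspiration. From flow, she should calculate the proportion of expiratory time (Te) remaining after the fall below 25% of peak. From the volume left to exhale, V(t), she should calculate 100 × ∫V(t)dt / (tidal volume × Te). A median proportion over 0.14, or a median area of 31% or less, puts a dog on the shortlist, provided the tail repeats and is neither a leak nor a pause.

These cutoffs are provisional, so a blinded endoscopist should examine both flagged and unflagged dogs. A normal recording alone cannot establish that a control is free of collapse.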